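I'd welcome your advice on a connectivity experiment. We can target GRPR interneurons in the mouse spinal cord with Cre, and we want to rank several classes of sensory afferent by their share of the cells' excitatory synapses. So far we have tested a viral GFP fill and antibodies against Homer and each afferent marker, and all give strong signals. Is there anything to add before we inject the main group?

Yes, add a Cre-dependent PSD95-tagRFP AAV to the GFP injection. Homer is faint at many synapses on these particular cells, and neither strong staining nearby nor normal Homer1 transcript levels rules that out. If the overlooked synapses favour one afferent, your ranking could be wrong.

Select tagRFP puncta within doubly labelled dendrites before viewing the boutons, sampling across the whole tree. Each afferent's share is the number it contacts divided by the number selected. Keep some fill-only mice to check whether PSD95 overexpression has changed spine density.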